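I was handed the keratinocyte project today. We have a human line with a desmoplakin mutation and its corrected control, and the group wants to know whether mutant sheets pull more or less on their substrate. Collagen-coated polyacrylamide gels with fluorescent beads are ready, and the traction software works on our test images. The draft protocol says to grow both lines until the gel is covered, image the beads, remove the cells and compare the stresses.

The draft would tell me only about closed sheets. Control traction can fall nearly threefold between about 80% coverage and closure. If an adhesion mutant stayed at a middle level throughout, I would call it weaker before closure and stronger afterward, although only the control had moved. Matching coverage won't protect me, so I need to vary it.

1. I'll grow each genotype to about 80% and to full closure. Fields with small gaps stay out of the closed group. Cell pairs could give me cell-cell forces, but can't substitute for sheets.
2. I'll pilot seeding so that everything reaches its target after the same culture time, plating more of a slower line. Intermediate coverages will show where my control changes.
3. I'll run the four conditions together, starting with two or three gels each in at least three independent experiments, and more if the pilot is noisy.
4. For each field I'll log coverage, cells per area and T = sqrt(mean(tx² + ty²)), where tx and ty are the traction components. I'll use only cell-covered area and fixed reconstruction settings.
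5. After averaging by gel and then experiment, I'll calculate E = ln(T_mutant / T_control) at each coverage. The key quantity is E_closed − E_80, with a confidence interval across experiments. Pooling coverages could cancel opposite effects.
6. I'll plot absolute traction against coverage to see which line changes, and against density in case crowding contributes.

If the control falls and the mutant holds steady, I'll write that the mutant lacks the drop at confluence. That alone wouldn't establish greater contractility. Before calling it steady, I need a narrow interval and a signal above noise.

Evidence for this reversal is narrow, coming from MEK inhibition in kidney cells, and the mechanism is unproven. My own curves will have to show whether keratinocytes do it.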